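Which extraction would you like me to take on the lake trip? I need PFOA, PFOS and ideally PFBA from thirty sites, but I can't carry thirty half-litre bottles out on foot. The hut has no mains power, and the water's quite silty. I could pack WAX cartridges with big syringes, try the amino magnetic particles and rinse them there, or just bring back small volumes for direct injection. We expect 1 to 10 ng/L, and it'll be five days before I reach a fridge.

Please bring back small volumes, about 100 mL per site, and extract them on WAX in the lab. Thirty samples with bottles and controls weigh around 4.5 kg, and you avoid handling silt and solvents in the hut. Concentrating 100 mL to 0.5 mL turns 1 ng/L into 0.2 ng/mL, which is comfortable on most triple quads. All three compounds will survive five days unrefrigerated, although precursors can add a little to them, so keep the bottles cool and dark.

- Use 125 mL HDPE or polypropylene bottles with unlined caps, from a lot you have blank-tested.
- Sample below the surface film, away from sediment you have stirred up, and leave the water unfiltered.
- Wear nitrile gloves and keep waterproofed clothing away from open bottles.
- Include three duplicates and two field blanks, made by pouring clean lab water into a sample bottle on site.

Back in the lab, weigh the bottles, add labelled standards and centrifuge if needed. Condition 150 mg WAX cartridges with 4 mL each of 0.5% ammonium hydroxide in methanol, methanol and water. Load at one or two drops a second, wash with pH 4 acetate buffer and elute with 4 mL of the ammoniacal methanol, rinsing the bottle with it first. Spinning out the silt gives you dissolved concentrations, so extract the pellet with methanol too if you want totals. PFBA is the likeliest to be limited by blanks.

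If that weight is too much, take the cartridges and syringes. Let the silt settle, add labelled standards, push 100 to 250 mL through each conditioned cartridge and carry them out capped for elution. Allow half an hour or more per sample and pack spares for clogging.

Direct injection needs only 15 mL per site, but choose it only if your lab has already shown it can quantify 1 ng/L. I would leave the magnetic particles behind, since silt and organic matter make their recovery uncertain, especially for PFBA.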